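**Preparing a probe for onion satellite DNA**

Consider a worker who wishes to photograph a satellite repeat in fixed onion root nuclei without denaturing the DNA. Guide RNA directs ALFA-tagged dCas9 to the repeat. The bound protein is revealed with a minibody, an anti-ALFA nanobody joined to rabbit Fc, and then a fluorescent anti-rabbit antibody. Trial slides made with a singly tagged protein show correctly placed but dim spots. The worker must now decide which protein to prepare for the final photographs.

Under two-layer antibody detection, brightness grows almost proportionally between three and twelve tags per dCas9. The worker should therefore place six ALFA tags at each terminus. Choosing three per terminus to protect the protein forfeits about half the signal, and short linkers do not measurably recover it. The trend has a limit, however, since twelve per terminus gives weaker labelling and more background.

Six per terminus is not a proven optimum, and the supporting evidence is narrow. Confirm the gain by staining with the old and new proteins at equal concentrations and comparing background-subtracted spot brightness.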